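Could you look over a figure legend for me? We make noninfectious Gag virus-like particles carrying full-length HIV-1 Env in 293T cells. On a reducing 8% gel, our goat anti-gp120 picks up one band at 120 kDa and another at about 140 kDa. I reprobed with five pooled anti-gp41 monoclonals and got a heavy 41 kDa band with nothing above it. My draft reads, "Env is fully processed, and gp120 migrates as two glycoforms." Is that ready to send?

Not yet, because your 140 kDa band is probably uncleaved gp160. Precursor can run there, and pooled antibodies can miss it while staining free gp41 heavily. That evidence comes from one clone, so test yours.

Confirm that your Env carries the 2F5 epitope in the membrane-proximal external region. Probe a parallel blot with 2F5 at 2 µg/ml, including Env-free particles and comparably loaded gp160. Even faint specific staining of only the upper band supports precursor. Back this up with PNGase F and lectin blots. Meanwhile, write "gp120 and putative uncleaved gp160."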